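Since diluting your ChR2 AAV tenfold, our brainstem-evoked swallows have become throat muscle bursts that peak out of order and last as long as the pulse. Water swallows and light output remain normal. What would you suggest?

My best bet is that expression is now too sparse or uneven to fully engage the swallow pattern generator. A true swallow runs through its sequence once started, whereas partial recruitment can activate the muscles out of order for as long as the light is on. This fits best if you target the postinspiratory complex, and is less certain elsewhere. Normal water swallows and light output say that the circuit, electrodes and laser are fine. The other possibilities are a shorter expression time or an injection or fiber that has drifted toward motor or premotor neurons.

In an existing animal, compare 10, 50 and 200 ms pulses during or just after inspiration, then try 10 ms pulses at 20 to 30 Hz for 1 to 2 seconds over a range of powers. Use water swallows as your timing template, and keep anesthesia steady. If the laryngeal peak precedes the submental peak and the bursts lengthen with the pulse, score them as a separate category, since calling them swallows inflates your swallow rate. If trains restore the sequence, or light turns a subthreshold water drop into a swallow, weak drive is likely. Bursts that follow every pulse at a fixed latency of a few milliseconds point to motor neurons or their immediate inputs. Don't just keep raising the power, since that recruits more of the neighboring tissue.

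Next, compare histology from old and new animals with identical imaging settings. Count each side separately, since either low numbers or imbalance could be responsible. Sparse or lopsided labeling in the right place implicates dose or delivery, while misplaced labeling or a fiber track over the hypoglossal nucleus calls for new coordinates.

For the next cohort, return to the original titer, ideally alongside a threefold dilution, with three or four animals each. Keep the lot, volume and expression time the same, allowing at least three to four weeks. Dilute just before use in PBS with 0.001% Pluronic F-68 in low-binding tubes, because AAV sticks to plastic and your tenfold dilution may have been considerably greater.

If you diluted to limit spread, use the original titer at half the volume instead, checking that both sides remain well covered. If toxicity was the reason, take the lowest dose that gives ordered swallows and allow five to six weeks.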